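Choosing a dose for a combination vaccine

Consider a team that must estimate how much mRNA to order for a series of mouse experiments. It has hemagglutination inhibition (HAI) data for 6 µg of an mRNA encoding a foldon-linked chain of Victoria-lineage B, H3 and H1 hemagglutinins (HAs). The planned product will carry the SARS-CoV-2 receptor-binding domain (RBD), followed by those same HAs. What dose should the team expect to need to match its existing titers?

The dose cannot be projected until the antigen order is settled. Scaling by transcript length assumes that each HA remains equally immunogenic wherever it sits. In mice, however, a leading RBD can depress both B and H3 titers while sparing H1, even with foldons and long linkers between them. This is established for one Victoria strain, and others may differ. A dose chosen by scaling could therefore leave two components short.

The team should first rearrange the chain as B, H3, H1, RBD. With immunization on days 0 and 21, 12 µg of this mRNA in lipid nanoparticles can give HAI titers comparable to 6 µg of the HA-only version. Another option is to mix 6 µg of the HA-only mRNA with 6 µg of one encoding two linked RBDs, at the expense of producing a second transcript.

Either design needs a pilot measuring day 35 HAI against each strain, together with RBD-binding IgG, which does not itself establish protection. The team should budget provisionally for 12 µg per injection of a B-first design and place the full order once all four responses are confirmed.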